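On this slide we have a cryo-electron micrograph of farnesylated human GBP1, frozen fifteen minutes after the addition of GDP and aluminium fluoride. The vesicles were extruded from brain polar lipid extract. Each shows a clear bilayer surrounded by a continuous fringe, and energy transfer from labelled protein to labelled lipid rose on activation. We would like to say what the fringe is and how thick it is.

You will remember that this protein has two places to hide its farnesyl group: in a membrane, or in the middle of its own polymer. Offer it Folch fraction I and it mostly takes the second route, even if you add more negatively charged lipid. You then get discs and stacks lying among bare vesicles, and it is easy to mistake them for coated membranes. Different groups have had mixed results there, so check the behaviour of any extract you buy.

Now look at what went into this sample. It is polar extract, which supports stable coats. The density follows a visible bilayer, and the fluorescence already tells us that the protein reached the lipid in this batch. The straightforward reading is right, and we can call this a coat.

So we measure it in the usual way. Draw lines perpendicular to the membrane, from the outer leaflet to the edge of the fringe, and average over many vesicles. You should expect something near 28 nm.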